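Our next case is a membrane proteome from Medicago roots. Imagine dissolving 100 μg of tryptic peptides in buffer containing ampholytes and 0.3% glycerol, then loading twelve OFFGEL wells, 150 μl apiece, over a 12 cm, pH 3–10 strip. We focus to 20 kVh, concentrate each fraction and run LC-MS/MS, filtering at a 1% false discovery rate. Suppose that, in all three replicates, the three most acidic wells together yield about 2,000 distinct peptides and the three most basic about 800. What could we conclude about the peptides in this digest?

A peptide loaded into a well enters the strip and migrates until its net charge vanishes, then equilibrates with the liquid above. Your three acidic wells cover roughly pH 3–4.8 and the basic three roughly pH 8.2–10. A typical tryptic peptide has just one lysine or arginine, so two aspartates or glutamates usually send it to the acidic group, one leaves it near pH 6, and it generally needs none to reach the basic group. An acidic excess is therefore chemically reasonable.

Low glycerol could let wells lose water during the hours of focusing and spread peptides between fractions. However, glycerol mainly limits evaporation and water transport, while the immobilised gradient determines where a peptide stops. One that wanders acquires charge and is driven back. Spillover into a neighbouring well would barely affect a comparison between groups six wells apart. Creating a 2.5-fold difference would take a gross failure, which should show as dry end wells or the same peptides appearing across many fractions.

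The peptide must then survive concentration, stay on the LC column and give an identifiable spectrum. Short, hydrophilic basic peptides can escape the column, and membrane-spanning ones, often poor in acidic residues, can stick to plastic or precipitate. These losses could shift the ratio, but to explain it entirely, basic peptides would have to be identified at only 40% of the acidic rate. For soluble peptides of ordinary length, I think that less likely than a real excess.

You can conclude that the identifiable peptides in this digest are reproducibly skewed towards acidic isoelectric points, with about 2.5 times as many distinct sequences in the acidic wells as in the basic ones. Calculated isoelectric points should confirm their placement. The ratio counts identified sequences, so it does not give molar amounts or imply that the parent proteins are acidic.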